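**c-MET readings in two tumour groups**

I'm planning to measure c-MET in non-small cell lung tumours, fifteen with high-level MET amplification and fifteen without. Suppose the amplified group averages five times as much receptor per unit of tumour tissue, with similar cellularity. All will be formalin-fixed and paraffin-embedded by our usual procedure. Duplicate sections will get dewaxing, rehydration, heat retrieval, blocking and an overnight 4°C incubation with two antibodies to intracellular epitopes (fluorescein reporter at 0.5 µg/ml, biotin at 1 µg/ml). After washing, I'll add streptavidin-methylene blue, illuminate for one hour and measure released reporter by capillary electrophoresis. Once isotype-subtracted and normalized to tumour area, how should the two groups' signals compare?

The released reporter should track the number of receptors carrying both antibodies, so the question is whether anything makes detection per receptor differ between your groups.

Fixation and retrieval are the first candidates. Differences in time to fixation, cross-linking and block age can leave epitopes more accessible in some tumours than in others. However, a loss shared by both groups cancels in the ratio, and tumour-to-tumour variation mainly adds scatter. To erase your difference, accessibility would have to be about five times lower specifically in the amplified tumours. With the same processing, and with total receptor being measured instead of a labile phosphorylation site, there is no good reason to expect that. Sectioning and retrieval also expose intracellular epitopes well enough for routine detection.

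The other consideration is linearity at high receptor density. Antibody depletion could compress the top of the range, while crowding could raise it by letting one photosensitizer release reporters from neighbouring receptors. Your antibodies are at roughly 3 and 7 nM, so an assumed 100 µl supplies a few hundred femtomoles or more of each, probably a comfortable excess over the accessible c-MET in a typical thin section. Crowding has limited room to help, because each doubly labelled receptor already has a photosensitizer beside its reporter and receives an hour of illumination. Either effect might shift the ratio somewhat, but neither is likely to obscure a fivefold difference.

You should therefore see a clearly higher mean signal in the amplified group, roughly five times that of the non-amplified group. Isotype subtraction removes most of the background that would compress the ratio, and with similar cellularity, tumour area is a fair denominator. Individual tumours will vary, and a few high-expressing non-amplified cases may overlap the amplified range, but the group comparison should reflect the real difference in c-MET.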